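Where does a signal go when the model has no place for it? Plastic particles often absorb pollutants in a quick burst followed by a slow climb. A single exponential forced through zero accommodates the burst by raising its rate constant, so the slow stage appears faster than it is.

In perfusion MRI, magnetically labelled blood water enters both brain tissue and the surrounding fluid. The standard calculation sets the fluid's signal to zero, so neighbouring grey matter receives the credit and its blood flow is overstated. In both cases, an excluded contribution resurfaces in the quantity being measured.

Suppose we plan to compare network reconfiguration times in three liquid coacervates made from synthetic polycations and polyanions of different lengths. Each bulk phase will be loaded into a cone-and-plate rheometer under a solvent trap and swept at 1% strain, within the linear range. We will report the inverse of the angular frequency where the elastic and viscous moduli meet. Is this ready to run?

Turning one intersection into a network time presumes that the material relaxes in only one way. Any other relaxation must then contaminate that time. Rapid chain motion corresponds to the uptake burst or the fluid signal, and the network would seem to rearrange too quickly, by a different factor for each polymer. Whether these coacervates are affected is only a suspicion until their full curves are examined.

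The analysis therefore needs amending. Even a single clean crossing lies nearer the fast mode's time once that mode's viscosity exceeds roughly a quarter of the slow mode's. Fit both moduli simultaneously to two Maxwell components with shared, nonnegative parameters, and compare with one component using residuals and an information criterion. Where two are needed, confirm that the inverse of the slower time falls within the sweep, and rank the coacervates by that slower time.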